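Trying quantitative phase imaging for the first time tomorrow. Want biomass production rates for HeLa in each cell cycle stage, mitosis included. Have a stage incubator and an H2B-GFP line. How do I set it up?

Run a time-lapse of unsynchronised cells, using phase for dry mass and H2B-GFP to time mitosis. Today, seed glass-bottom dishes at 15 to 20% confluence, leaving empty background in every field. Tomorrow, use phenol red-free complete medium at 37 °C with humidified 5% CO2, and let everything settle on the stage for an hour. A heated lid prevents condensation, which ruins phase images.

With a 20x objective and autofocus, image 10 to 20 fields every three minutes for 30 to 36 hours to capture whole cycles. Take dim GFP exposures at the same interval, backing off if mitosis lasts much over an hour or cycles stretch well beyond 24 hours. Record an empty reference field, and image fixed cells for an hour to find your noise floor. Try segmenting the first few frames before leaving it overnight.

Subtract the background and integrate optical path difference over each cell, then divide by 0.18 cubic micrometres per picogram for dry mass. If your software exports radians, first multiply by the wavelength over 2π. Expect a few hundred picograms, growing about 3% per hour. Fit interphase slopes over two to three hours and divide by mass to get specific rates of net accumulation.

H2B shows the mitotic stages but won't reliably separate G1, S and G2. For tomorrow, use time since and before anaphase as a proxy. For firmer staging, finish with a 20-minute pulse of 10 µM EdU, fix, stain for EdU and DNA, and revisit the same fields to classify each cell's final hours. A red PCNA reporter is the better long-term option.

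Mitosis is the hard part, because cells gain only a few percent and rounding can produce errors that large. Check for phase wrapping and lost focus, use generous masks, and sum both daughters after division. Align 50 or more cells on anaphase and start with one rate for all of mitosis, distrusting steps that coincide with rounding or respreading.

Dry mass also counts solutes, so mitotic swelling might inflate the early mitotic rate, though this is uncertain in HeLa. If you later resolve a rise above G2, remeasure with swelling inhibited (try 10 µM EIPA) before calling it biosynthesis, checking that swelling is suppressed while G2 growth and translation are unchanged.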